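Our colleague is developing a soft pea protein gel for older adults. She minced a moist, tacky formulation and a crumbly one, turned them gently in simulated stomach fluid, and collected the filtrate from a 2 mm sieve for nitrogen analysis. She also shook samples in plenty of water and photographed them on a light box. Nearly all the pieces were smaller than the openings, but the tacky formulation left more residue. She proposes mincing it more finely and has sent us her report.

Finer mincing may not help, because the report does not yet show what the sieve caught. Tacky fragments can bind into lumps that outlast gentle turning. Acid whey gel set at pH 3 can behave this way, while equally fine mince set at pH 5 passes. Shaking in water breaks such lumps and makes passage look easier than it is.

She should repeat the run, first photographing each fresh mince as it is and after dispersal. Every time point then needs one tube for the camera and another for the sieve.

The picture that matters most comes straight from the tube. She should slide the contents into a broad dish and photograph them immediately in the digestive fluid, without adding water, staining, rinsing or brushing. Tipping the dish reveals which neighbors are attached. With watershed splitting disabled, each lump counts once, with diameter 2√(area/π). She should report the fraction of all particle area belonging to objects above 2 mm.

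Next she can dilute, disperse and rephotograph the same sample. If the intact area-weighted median diameter divided by the dispersed value exceeds one by more than replicate variation, clumping is likely. Her crumbly formulation shows how much chance contact contributes.

The second tube goes onto the sieve, and its residue is photographed before a small, standardized rinse. She should check whether further rinsing carries more through. Percent passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, with aliquots weighed before they lose water.

Residue that comes apart into pieces under 2 mm implicates adhesion. Free amino group measurements will help separate this from slow proteolysis, and a pH log will show whether either gel buffers the fluid enough to inhibit pepsin. Retention also depends on the mixing method.

The supporting evidence is limited and comes from whey, and the paired photographs are unvalidated. A small replicated pilot on her pea gels should precede any recipe change.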